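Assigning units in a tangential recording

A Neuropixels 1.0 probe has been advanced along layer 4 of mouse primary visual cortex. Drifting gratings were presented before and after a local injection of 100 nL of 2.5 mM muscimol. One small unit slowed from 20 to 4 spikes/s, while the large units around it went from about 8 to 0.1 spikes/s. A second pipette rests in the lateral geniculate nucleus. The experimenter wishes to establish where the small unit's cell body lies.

The telling detail is that the unit still fires at 4 spikes/s in almost silent tissue. Its retained fraction, the final rate divided by baseline, is 0.2, against roughly 0.01 nearby. Calling it cortical because it slowed would be unsafe, since cortical muscimol can also reduce thalamocortical firing by around 80%. The mechanism is unsettled.

Incompletely silenced neurons also keep firing, and no cutoff has been validated, so identification requires three further steps.

1. Verify that the spike shape stayed stable across the injection.
2. Average up to 50,000 spikes from the raw spike band, correcting channel sampling offsets. View several milliseconds across all channels, clipped near 5 µV. A brief spike followed by a second peak exceeding 1 ms and 10 channels makes this a putative thalamocortical axon. Without that peak, leave it unclassified.
3. Inject 100 nL of 100 µM tetrodotoxin into the geniculate. Loss of the remaining activity confirms the assignment.

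Findings differ between laboratories, so use the last step to test the pattern in each new preparation.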